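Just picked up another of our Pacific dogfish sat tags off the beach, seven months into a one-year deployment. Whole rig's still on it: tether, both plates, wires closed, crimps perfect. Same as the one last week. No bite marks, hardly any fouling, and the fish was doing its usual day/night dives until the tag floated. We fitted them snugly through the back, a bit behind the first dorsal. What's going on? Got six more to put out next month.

The mounts have most likely worked their way out through the fish because they were too far back. If the rig is still closed, the tissue must have given way. Behind the first dorsal there is only thin muscle, and wires under drag can slowly migrate through it, shedding the rig after six or seven months. Snug plates may add to this by restricting blood supply. Snagging is a distant second, and would probably leave bent wires or scraped plates. Normal diving right up to release argues against death or predation, so both fish may well have survived.

Photograph the rigs before cleaning them, compare the plate gaps with the width of a similar-sized dogfish, and check deployment photos for puckered skin or shallow wires. If the tags logged tilt or acceleration, gradual change before release would support loosening. Then fit one rig to a carcass, flex the body and pull on the tether to see where it pinches and cuts. That will expose a poor fit, though it cannot reproduce months of wear. Dissect it to locate the cartilage at the base of the first dorsal spine and check clearance from the vertebrae.

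For the next six, I would move the plates forward so that the front wire passes through that cartilage, just where the spine starts at the fin's leading edge. Cartilage resists migration and feels firmer than muscle as the needle goes in. Avoid the hard spine itself and stay well above the vertebrae. Run the rear wire parallel, through the muscle beneath the fin. Use rounded plates with soft silicone backing, sleeve the wires to spread the load, and leave about 2 mm of clearance per side as a starting point. Too much slack will also saw. Crimp against a removable spacer so that the gap is repeatable on deck, and keep the tether just long enough for the tag to clear the fin. Stronger wire or crimps will not help.

If the fin base is too small for your plates, a short tether secured through a small hole in the dorsal spine is an alternative. Check that your permit covers either change, and choose your largest fish. The cartilage anchor can hold for a year in large Atlantic spiny dogfish but is less certain in your species or smaller fish, so inspect any recaptures for wire migration. Unless you need the full annual cycle, consider programming two or three for six months as insurance, though only the year-long tags will test the fix.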